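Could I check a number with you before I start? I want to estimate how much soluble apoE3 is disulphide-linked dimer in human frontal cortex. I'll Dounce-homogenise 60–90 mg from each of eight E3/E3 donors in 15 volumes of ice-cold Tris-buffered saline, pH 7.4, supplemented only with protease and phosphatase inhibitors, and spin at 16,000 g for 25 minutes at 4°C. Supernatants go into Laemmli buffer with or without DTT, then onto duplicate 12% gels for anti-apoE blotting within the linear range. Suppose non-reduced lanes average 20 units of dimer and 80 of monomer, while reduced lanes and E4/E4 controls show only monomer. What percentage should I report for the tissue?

I get 20 divided by 100 from the bands, so what I need to decide is whether that dimer was there before homogenisation. ApoE3 has one cysteine, at position 112, and nothing in the buffer blocks it. The DTT and E4/E4 controls establish that the band depends on a disulphide, but they cannot tell me when that bond formed.

Could preparation have created much of it? Taking tissue apoE as roughly a few micromolar, I estimate about 0.1–0.2 micromolar after a sixteenfold dilution. Tissue glutathione would be diluted to perhaps tens of micromolar, leaving it in excess by a hundredfold or more. An apoE thiol that oxidises is therefore more likely to pick up a small thiol, and still run as monomer, than to find another apoE. Neighbours on the same lipoprotein particle have a better chance, but air oxidation is slow at pH 7.4 on ice, and these steps take around an hour. Heating in Laemmli buffer speeds the chemistry, but it is brief, the pH is about 6.8, and SDS separates the partners. Converting anything near a fifth of the apoE this way seems unlikely. Homogenising a split sample with N-ethylmaleimide would document that, though I would not expect it to move the number much.

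I also wonder whether the dimer signal needs halving. Each dimer carries two sets of epitopes, so the signal already approximates the number of apoE chains, and no correction is needed to express the share of protein in dimers.

I would report that about 20% of the soluble apoE3 in these frontal cortex samples is disulphide-linked dimer, calculated per donor and then averaged. I would specify that this is the Tris-buffered saline-soluble fraction measured by immunoblot, since it does not describe apoE left in the pellet.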